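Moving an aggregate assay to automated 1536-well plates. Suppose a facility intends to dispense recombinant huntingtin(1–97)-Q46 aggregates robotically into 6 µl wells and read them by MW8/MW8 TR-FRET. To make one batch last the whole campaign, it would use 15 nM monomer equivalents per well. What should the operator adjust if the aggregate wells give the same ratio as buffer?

Raise the aggregate concentration before adjusting the robot or reader. This assay detects these aggregates only above roughly 40 nM monomer equivalents, so 15 nM reads as blank even with perfect dispensing. Plan on several hundred nanomolar to 1 µM. Try 500 nM first by dispensing 5 µl of 600 nM aggregates and 1 µl containing 1 ng MW8-terbium and 10 ng MW8-d2, then reading after one hour at room temperature. If the batch cannot cover that, move the campaign to washed MW8/MW8 electrochemiluminescence (MSD), which needs over a thousandfold lower concentration.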